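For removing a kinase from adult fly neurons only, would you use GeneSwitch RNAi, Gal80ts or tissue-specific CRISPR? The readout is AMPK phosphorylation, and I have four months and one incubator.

I'd use elav-GeneSwitch RNAi. Everything can stay at 25°C in your one incubator, you compare siblings with and without drug, and you avoid a temperature shift that could itself alter AMPK phosphorylation. Its main weaknesses are leaky expression and incomplete knockdown, so test those early.

1. In month one, obtain and expand the driver, two independent hairpins and a GFP or luciferase control hairpin matched for background, vector and insertion site. Add two hairpins against unrelated genes to gauge variation between lines. Cross driver virgins to males of each, and raise the offspring without drug.
2. In month two, run a pilot. Put two- to three-day-old adults of one sex on food containing 200 µM RU486 or the same amount of ethanol, changing it every two days. Collect at seven and fourteen days, since the existing kinase needs time to turn over.
3. Check knockdown by blot or qPCR, preferably in dissected brains, where other tissues dilute it less. Compare uninduced flies with the control hairpin to detect leak. If knockdown is weak, try 500 µM or add UAS-Dicer-2 for long hairpins.
4. In month three, collect at least four independent replicates of about 20 heads per condition. Snap-freeze at the same time of day, lyse with phosphatase inhibitors, and normalise phospho-AMPK to total AMPK. That leaves month four for repeats.

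Include the control hairpin with and without RU486 every time, because the drug can reduce feeding, which matters for your readout. A quick blue-dye feeding assay will show whether it does. Expressing a hairpin in neurons can also raise phospho-AMPK by itself, though whether adult-only induction does so is uncertain. Uninduced siblings and a second hairpin can't exclude that, so measure the kinase's effect against the induced control hairpin.

Gal80ts is the better choice if GeneSwitch leaks badly or the drug itself shifts phospho-AMPK, which you can check in driver-only flies. However, it needs the same control hairpins, 18°C for development, which takes about three weeks, and then 29°C for induction, so one incubator forces you to run cohorts in sequence. Order that stock now as a fallback.

I'd choose CRISPR only if guide stocks already exist, either because both hairpins fail or to confirm a hit. It still needs an inducible system to be adult-specific, and editing is mosaic and harder to verify.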